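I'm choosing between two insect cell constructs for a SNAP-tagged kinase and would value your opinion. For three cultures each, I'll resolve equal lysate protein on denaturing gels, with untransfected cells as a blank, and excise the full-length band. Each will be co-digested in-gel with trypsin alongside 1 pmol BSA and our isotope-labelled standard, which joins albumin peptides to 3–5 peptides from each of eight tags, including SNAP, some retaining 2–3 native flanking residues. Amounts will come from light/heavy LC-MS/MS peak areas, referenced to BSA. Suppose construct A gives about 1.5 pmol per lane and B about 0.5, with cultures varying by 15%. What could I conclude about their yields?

The calculation assumes that SNAP peptides are released equally well from the fusion and the standard. Different neighbouring residues could alter cleavage, but denaturation, co-digestion and the retained native flanks limit this, and disagreement among the 3–5 peptides would expose a poorly released one. More importantly, both constructs are measured through the same peptides against the same standard, so a shared bias cancels. Erasing the difference would require a threefold, construct-specific bias across most peptides, which is implausible for internal SNAP sequences. Only a peptide at a differing fusion junction would merit exclusion.

Band excision could also lose material if one construct migrates diffusely, for example through phosphorylation. However, about two thirds of B would have to be missed while A was fully recovered, which is unlikely with a slice covering the whole band.

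Construct A therefore yields about three times as much full-length fusion per unit of lysate protein, a gap well beyond the 15% culture variation, and is the better choice for expression. The absolute amounts of 1.5 and 0.5 pmol are somewhat less certain than their ratio. Yield per litre additionally depends on total protein recovered per culture, and these measurements do not establish kinase activity or purification recovery.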